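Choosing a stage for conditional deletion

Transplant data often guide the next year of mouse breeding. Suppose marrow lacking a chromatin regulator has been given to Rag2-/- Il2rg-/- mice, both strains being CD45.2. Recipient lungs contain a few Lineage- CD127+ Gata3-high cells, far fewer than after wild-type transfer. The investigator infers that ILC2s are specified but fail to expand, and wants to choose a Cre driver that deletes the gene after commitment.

Events in this gate can come from two sources: the graft and the recipient. Rag2-/- Il2rg-/- lungs may hold immature Lineage- CD127+ cells of their own, some Gata3-high, which lack ST2 and CD25. The mutant might therefore produce no committed cells at all, and a late-acting driver would miss the stage that matters.

Settle this before breeding. Reports of the host population are mixed and purely descriptive, so stain untransplanted mice from your colony beside mutant and wild-type recipients, all conditioned alike. Verify engraftment through B or T cells. Within the Lineage- CD127+ Gata3-high RORγt- gate, count only ST2+ CD25+ events. These should be virtually absent without a graft and plentiful after wild-type transfer.

If mutant counts and frequencies clearly exceed background, some donor ILC2s do develop, and testing a later role is reasonable. If only cells without the two markers remain, they may be host cells, arrested donor cells or donor cells with altered marker expression. Genotype them after sorting, or repeat with labeled donors, before selecting a driver.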